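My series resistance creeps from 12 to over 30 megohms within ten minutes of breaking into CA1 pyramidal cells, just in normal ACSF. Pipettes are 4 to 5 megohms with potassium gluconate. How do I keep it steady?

Most likely, membrane is resealing into the tip. Try 3 to 4 megohm pipettes, break in fully, and apply brief, gentle suction as soon as resistance rises. If suction worsens it, try slight positive pressure.

If neither helps, suspect drift. Compare images of the tip at break-in and five minutes later. If it has moved against the soma, tighten the holder, replace its O-ring, secure the tubing and anchor the slice.

If the tip stays put, consider debris. Pass the internal through a 0.2 µm filter, keep it on ice, and check that it is 10 to 20 mOsm below your ACSF. Approach smooth cells at least 50 µm deep with steady positive pressure.

Allow five minutes for settling, then accept recordings below 25 megohms that change less than 20 percent.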